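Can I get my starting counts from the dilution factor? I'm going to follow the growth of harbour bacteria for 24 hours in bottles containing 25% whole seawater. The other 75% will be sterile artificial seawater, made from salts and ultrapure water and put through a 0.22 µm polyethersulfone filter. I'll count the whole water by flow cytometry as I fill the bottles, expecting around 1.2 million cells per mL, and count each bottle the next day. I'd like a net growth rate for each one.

Best answer: Yes, multiply your whole-water count by 0.25.

That shortcut goes wrong when the diluent is made by filtering natural seawater. Roughly a tenth of the heterotrophic prokaryotes in coastal surface water get through 0.22 µm polyethersulfone, particularly the small ones. People who dilute with that filtrate have to count it and add its cells to their starting abundance, or they credit those cells to growth.

Your diluent comes from salts and ultrapure water. It has no seawater community to carry through the membrane, so the harbour water is the only source of cells in your bottles.

The starting abundance is therefore N₀ = N × D, where N is the whole-water count and D is the fraction of whole water. If N is 1.2 million per mL, each bottle starts at 300,000 per mL. Net growth is ln(Nₜ/N₀)/t, with Nₜ the final count and t the time in days. A bottle that reached 600,000 per mL after one day would give 0.69 per day. Fill the bottles and calculate the rates as you planned.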